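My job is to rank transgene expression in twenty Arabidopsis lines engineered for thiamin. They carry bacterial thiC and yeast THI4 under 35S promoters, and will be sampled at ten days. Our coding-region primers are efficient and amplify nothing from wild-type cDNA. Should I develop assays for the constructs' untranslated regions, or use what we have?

This resembles cases where one signal sums two sources, and a fall in one conceals a rise in the other. Plants given extra copies of their own THIC and THI1 can show normal totals despite more than tenfold higher free thiamin, apparently because both native genes are turned down.

That concealment requires the primers to count native RNA. Mine recognise foreign sequences and find nothing in wild type, so whatever the plant's own genes do cannot enter the reading. New assays would only measure the same transcripts again.

I will use the existing primers, normalise to our reference genes, and rank the lines relative to a weak but confirmed expressor.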